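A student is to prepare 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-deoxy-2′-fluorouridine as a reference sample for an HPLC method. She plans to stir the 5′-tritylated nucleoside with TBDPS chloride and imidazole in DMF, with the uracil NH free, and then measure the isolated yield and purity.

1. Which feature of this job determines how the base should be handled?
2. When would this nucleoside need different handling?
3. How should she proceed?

1. The only transformation is a 3′-silylation, which works on this uridine with its base unprotected. She will neither make nor olefinate a 5′-aldehyde.

2. Oxidation at the 5′ position followed by CBr₄/PPh₃ gives extremely low yields and a highly polar compound when this uridine, or 2′-O-methyluridine, has a free NH. That job calls for the N3-benzoyl route, with the benzoyl installed before detritylation.

3. She should silylate as planned, follow the reaction by TLC, and purify her reference sample with the uracil unprotected.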